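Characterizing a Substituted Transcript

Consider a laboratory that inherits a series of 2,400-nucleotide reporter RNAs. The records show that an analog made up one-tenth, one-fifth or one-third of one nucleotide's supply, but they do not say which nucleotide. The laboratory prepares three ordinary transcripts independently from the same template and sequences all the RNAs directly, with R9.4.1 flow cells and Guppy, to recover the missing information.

Mismatch totals for each reference base demonstrate a dose response, but they cannot settle identity. Uridine is miscalled most often even in ordinary RNA, and both pseudouridine and biotinylated cytidine add errors mainly there. Removing a pooled background therefore leaves the ambiguity in place. The essential step is to give every position its own baseline.

1. Compute mismatches / (matches + mismatches) for each position in each sample.
2. Choose a coverage minimum and noise threshold from the disagreement among ordinary preparations.
3. Subtract each position's mean control rate and sort the results.
4. Tally reference bases in the highest and lowest 5%, here about 120 sites each.
5. Select the base whose share of the highest group exceeds its share of both the lowest group and the full transcript.

Repeat with different cutoffs, and verify that comparisons among controls give no enrichment. Indel rates and dwell times can add support.

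The result suggests a parent base without establishing the modification's chemistry, and it is unreliable for 2′-O-methylation. Supporting evidence is limited, so test known standards on your own template.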